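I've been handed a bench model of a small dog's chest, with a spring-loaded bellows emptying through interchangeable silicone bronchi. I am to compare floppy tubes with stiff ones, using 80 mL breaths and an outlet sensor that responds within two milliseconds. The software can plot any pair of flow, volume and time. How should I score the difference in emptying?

A sluggish sensor would be the usual fear, but two milliseconds is ample for breathing. The real choice is the horizontal axis for a process whose rate may plunge. If I spread the data out by amount discharged, any slow stretch gets crushed into a corner.

Floppy tubes might pass most of the air before narrowing and then dribble. A flow-volume score would understate that, and I could rank them as nearly equal to stiff ones.

I can only suspect this of silicone, but awake dogs with severe bronchial collapse can show a fast start and a long tail without scooping. So I'll plot flow and remaining volume against time for five to ten cycles per tube, with the sensor zeroed and the joints leak-tested. My score will be the time from flow falling below 25% of peak to the end of emptying, divided by total emptying time. A spring can produce its own tail, so I'll judge floppy tubes against stiff ones and leave canine cutoffs aside.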